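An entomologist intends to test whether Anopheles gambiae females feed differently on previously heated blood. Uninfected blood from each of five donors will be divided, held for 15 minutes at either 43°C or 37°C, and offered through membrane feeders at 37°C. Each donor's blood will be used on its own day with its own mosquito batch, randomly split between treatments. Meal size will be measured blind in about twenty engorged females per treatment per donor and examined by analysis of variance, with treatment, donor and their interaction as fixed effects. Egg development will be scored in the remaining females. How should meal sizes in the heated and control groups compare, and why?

I start with what the mosquito could notice. Both portions are offered at 37°C, so provided they have equilibrated, there is no thermal cue. Any difference must come from lasting changes to the blood. Could heating damage it enough? Red cell membrane proteins begin to denature substantially at around 49°C, and the major plasma proteins need higher temperatures still. Fifteen minutes at 43°C should cause little haemolysis or change in viscosity, and should largely preserve the red cell ATP that stimulates engorgement. I can't see a change large enough to alter a meal whose end is governed mainly by abdominal stretch.

I also wonder about treating donor as fixed. This tests treatment against variation among mosquitoes, so the conclusion applies to these five donor and batch combinations. Generalizing to other donors would mean testing against the treatment-by-donor variation, with only four degrees of freedom. That would matter if heating affected donors' blood quite differently, but I expect little effect in any of them. Splitting each donor's blood and mosquito batch also removes their baseline differences from the comparison. A random-donor analysis might widen the interval, but it would leave the estimated difference essentially unchanged.

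I therefore expect similar meal sizes in heated and control groups, probably with no significant treatment effect, because this mild heating leaves the blood's feeding properties largely intact. Differences between donors may well be larger, although they will also reflect day and mosquito batch. I would report the heated-minus-control difference with its confidence interval, as a result for females that engorged.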